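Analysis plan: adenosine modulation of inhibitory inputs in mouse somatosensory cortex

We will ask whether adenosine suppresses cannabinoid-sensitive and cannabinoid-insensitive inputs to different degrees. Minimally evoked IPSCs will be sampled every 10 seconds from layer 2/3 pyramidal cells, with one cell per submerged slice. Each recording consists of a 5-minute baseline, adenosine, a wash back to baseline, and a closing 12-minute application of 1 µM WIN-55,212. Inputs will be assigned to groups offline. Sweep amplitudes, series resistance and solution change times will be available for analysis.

Drug carryover was considered in choosing the analysis. Long WIN applications reverse poorly, which compromises any modulator tested afterwards. Designs that need the classification first can use a brief pulse with rapid perfusion and verified recovery. Here, adenosine is measured before the slice encounters WIN, so the conventional long application and plateau analysis will be used.

All averages will include failures. The adenosine response will be the mean amplitude over the final 2 minutes of adenosine divided by the initial baseline mean. Recordings will be excluded if the amplitude does not settle back into its baseline range before WIN, or if series resistance changes by more than 20%.

The WIN response will be the mean over the final 3 minutes divided by the mean over the 3 minutes preceding WIN. An analyst blind to the adenosine result will label an input sensitive if its decline is sustained and exceeds the variation among equally long drug-free windows. Adenosine responses will then be compared between groups, with animal as a random effect. No WIN washout criterion is needed.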